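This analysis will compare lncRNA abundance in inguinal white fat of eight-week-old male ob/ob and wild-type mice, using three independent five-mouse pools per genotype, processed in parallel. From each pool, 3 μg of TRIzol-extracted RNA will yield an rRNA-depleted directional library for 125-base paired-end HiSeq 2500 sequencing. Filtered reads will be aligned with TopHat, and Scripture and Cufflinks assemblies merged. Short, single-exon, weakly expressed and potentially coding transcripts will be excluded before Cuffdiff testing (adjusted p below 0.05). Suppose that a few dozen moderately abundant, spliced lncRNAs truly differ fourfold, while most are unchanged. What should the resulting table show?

The step I'd look at first is TRIzol, because it also takes up a great deal of triglyceride, and ob/ob fat brings more lipid and less RNA per gram. That can spoil phase separation and lower yield in one genotype. To change your table, though, it would have to degrade the RNA or shift particular transcripts severalfold. Lipid mainly costs you total yield, and taking 3 μg from each pool evens that out. Clearing the fat layer before adding chloroform and confirming RNA integrity should be enough.

Extraction also carries over a little genomic DNA, and rRNA depletion retains unspliced nuclear RNA that poly(A) selection would mostly discard. Both can assemble into false lncRNAs. These are largely single-exon or weakly covered fragments, however, so your filters and strand information remove most of them. Your moderately abundant, spliced transcripts should survive, whether or not they are polyadenylated.

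Dissection matters too, since the inguinal pad contains a lymph node, and obese fat has a different mix of cells. Uneven inclusion of the node could add lymphocyte transcripts to the list, so remove it consistently. Changes in resident cell populations are real differences in tissue abundance, which is what you are measuring, although they won't establish regulation within adipocytes.

You should therefore get the table you expect. A fourfold change is large against the likely variation among five-mouse pools, and three pools per genotype should detect it at ordinary sequencing depth. Most of the few dozen lncRNAs should appear with the correct direction, log2 fold changes near +2 or −2, and adjusted p below 0.05, while the great majority of the others remain nonsignificant. A few may be missed through imperfect assembly or the coding filter, and a few false positives may appear.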